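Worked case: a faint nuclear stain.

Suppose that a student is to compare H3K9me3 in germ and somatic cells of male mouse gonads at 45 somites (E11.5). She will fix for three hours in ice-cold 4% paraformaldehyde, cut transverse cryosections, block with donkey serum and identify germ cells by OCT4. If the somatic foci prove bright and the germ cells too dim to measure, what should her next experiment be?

Begin by asking what the internal control controls for. It belongs to a different cell type from the one under test. Wherever this is so, a preparation that suits the control may fail the test cells, and produce a convincingly selective disappearance.

The bright somatic foci therefore clear the antibody, but do not show that germ cell H3K9me3 is detectable. The student risks recording erasure of a mark that is only somewhat reduced. She might also blame overfixation and shorten the fixing step, which would be moving in the wrong direction.

It is an empirical fact that routine fixation can give false loss in E11.5 germ cells, and that further fixation preserves their signal. The proposed explanation, a change in epitope availability, remains unproven. She should thaw new slides, wash them in PBS and post-fix for 30 minutes at 37 °C, reasonably in 4% paraformaldehyde again. Ten minutes at room temperature is insufficient, and cryosections need no heat retrieval. Any remaining difference should be confirmed in nuclear spreads from fresh tissue, imaging both cell types with identical settings.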